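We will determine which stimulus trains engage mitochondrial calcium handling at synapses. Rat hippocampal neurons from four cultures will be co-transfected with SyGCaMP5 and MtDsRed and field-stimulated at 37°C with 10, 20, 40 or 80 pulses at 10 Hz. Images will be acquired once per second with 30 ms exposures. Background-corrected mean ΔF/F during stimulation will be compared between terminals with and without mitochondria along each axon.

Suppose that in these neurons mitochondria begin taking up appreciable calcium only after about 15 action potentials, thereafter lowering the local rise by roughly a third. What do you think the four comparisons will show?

The trains last 1, 2, 4 and 8 seconds, and uptake begins at about 1.5 seconds. The fractions of each train affected are therefore zero, a quarter, five-eighths and about four-fifths. Multiplying by one third gives rough reductions in the mean of 0, 8, 21 and 27%, somewhat more where the later frames carry most of the signal.

Sampling once per second could miss a brief difference during 10 pulses, but that train ends before uptake begins, so there is no uptake effect to miss. Both terminal classes also share the same frames, which cancels most timing error. Timing matters more at 20 pulses, where a frame must fall in the final half-second. Frames at 1 and 2 seconds would capture the effect, whereas frames at 0 and 1 second would not.

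Other differences need not cancel. Terminals with mitochondria may be larger, and any green emission from DsRed would raise their resting fluorescence and lower ΔF/F despite background correction. To mimic uptake, these would have to shift responses by tens of percent, which is unlikely with suitable filters and comparisons within axons. They would also appear at 10 pulses, making that train a useful internal check.

The likeliest result is no appreciable difference at 10 pulses, a small reduction of roughly 10–20% in terminals with mitochondria at 20 pulses, and clear reductions of roughly 20–30% at 40 and 80. With a frame at the end of each train, this brackets engagement between 10 and 20 pulses, although the 20-pulse difference will be the hardest to resolve.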